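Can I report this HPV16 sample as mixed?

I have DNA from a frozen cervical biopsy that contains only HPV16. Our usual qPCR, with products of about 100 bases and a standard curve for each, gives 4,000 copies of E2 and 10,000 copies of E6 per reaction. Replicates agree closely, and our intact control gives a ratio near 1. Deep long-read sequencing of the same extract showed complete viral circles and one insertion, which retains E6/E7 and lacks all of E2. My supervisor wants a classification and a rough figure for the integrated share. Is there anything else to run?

You can report it as mixed with the data you have. The E2/E6 ratio is 4,000/10,000, or 0.4, well within the usual mixed range of 0.1–0.9. The integrated share is 1 − 0.4, or roughly 60% of viral copies.

A short E2 target misleads when the viral circle has opened somewhere else, such as in E1, L2 or L1. The target then survives, and integrated copies are counted as episomes. When breakpoints are unknown, that is a reason to cover E1 through L1 with 1–2 kb amplicons and take the lowest ratio to E6/E7.

Your sequencing settles that question for this extract. The only insertion has lost all of E2 and kept E6, so each integrated copy contributes to E6 alone, while each circle contributes to both. Your existing assay distinguishes exactly the two forms present, and more amplicons would not change the call.

Give the ratio with its replicate spread, and make clear that the percentage refers to viral genomes rather than cells.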